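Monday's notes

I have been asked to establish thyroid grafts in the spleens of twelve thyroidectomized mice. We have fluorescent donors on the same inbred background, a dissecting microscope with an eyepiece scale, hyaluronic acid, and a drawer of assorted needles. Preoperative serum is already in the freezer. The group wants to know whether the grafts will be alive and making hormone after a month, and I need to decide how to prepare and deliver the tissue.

My instinct is to mince to 0.2–0.3 mm so that oxygen reaches every cell. However, 0.2 mm pieces tend to disappear, while 0.5–0.7 mm pieces last. The spleen reconnects a graft's circulation in around two days, so I should probably worry more about my blade.

If cutting damages a layer of depth t on a piece of width d, the undamaged fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, I keep 13% at 0.2 mm and 63% at 0.7 mm. The model is untested, but it points toward the largest pieces I can safely inject.

1. A week ahead, I will move each spleen under the skin, keeping its vessels intact, to make injection easier.
2. I will cut each lobe into about three pieces and trim them to 0.7 mm. This matters most. Bigger pieces could make such a thin organ bleed.
3. I will suspend 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. I will inject through a 20G needle. The tissue will deform to fit its roughly 0.6 mm bore, so I must resist trimming further.
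5. If my pilot mice bleed, I will switch to 0.5 mm pieces and a 23G needle.
6. At four weeks, I will measure T3 and T4, which should be normal. A fall after splenectomy will confirm their source.
7. I will section those spleens serially, locate the grafts by fluorescence, and count follicles every 50–75 µm, noting colloid, intact epithelium, and necrosis. Counts dip before rising between weeks two and eight, so a low early count need not mean failure.

Neither the carrier nor moving the spleen is known to be essential, and 0.7 mm is only a practical ceiling. Support for these sizes is slim, needle injury may contribute, and other labs have had mixed results. I will check my pilot histology before grafting all twelve.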